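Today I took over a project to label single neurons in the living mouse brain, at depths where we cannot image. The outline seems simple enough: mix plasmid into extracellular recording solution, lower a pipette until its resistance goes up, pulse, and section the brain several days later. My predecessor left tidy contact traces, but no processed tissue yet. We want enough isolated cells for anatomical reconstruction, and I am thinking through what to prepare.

The extracellular solution in the pipette is what catches my attention. It seems reasonable for a tip outside the cell, but saline and ACSF can leave nothing labelled despite convincing contacts. Those tidy traces therefore cannot reassure me.

I will make internal solution instead, containing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. It gets 50–300 ng/µl plasmid and some fluorescent dye before filtering.

I need only creep forward until resistance builds to 8–10% over baseline, then let off the pressure without suction. If a minute or two passes without spikes, I will try evoking them with 2–5 ms pulses of 10–200 nA, moving on if none come. Confirmed neurons get a one-second, 50 Hz train of 0.5–2 ms pulses, initially around −12 V.

I will plan on roughly one cell per six penetrations. Since the case against saline comes from just one group, I want histology from two or three mice, 4–7 days after surgery, before ordering a cohort.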